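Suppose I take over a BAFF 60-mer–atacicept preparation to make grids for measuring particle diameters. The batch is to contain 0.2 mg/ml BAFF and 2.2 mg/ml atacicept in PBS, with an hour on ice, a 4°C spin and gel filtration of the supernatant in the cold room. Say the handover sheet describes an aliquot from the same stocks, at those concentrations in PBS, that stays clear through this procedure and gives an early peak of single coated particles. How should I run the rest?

A hasty call would be to assume the complex is in a pellet and set aside the very liquid that contains it. Pellet recovery applies when concentrated BAFF 60-mer and excess atacicept precipitate on ice. In that case a cold spin leaves mostly free receptor on top, and the solid has to be redissolved at room temperature.

Here the aliquot answers the question. It has the same stocks, concentrations and buffer as my batch, goes through the same chilling, stays clear and delivers coated particles from its supernatant. I don't need to know why it stays soluble to use that information, and I can follow the procedure as written.

1. I'll equilibrate the gel-filtration column in PBS in the cold room, using the settings on the handover sheet.
2. I'll mix the proteins to 0.2 mg/ml BAFF and 2.2 mg/ml atacicept, which is 11 mg of receptor for each mg of ligand, and leave the tube on ice for an hour.
3. I'll centrifuge at 4°C to remove dust and stray debris, then transfer the supernatant to a clean tube.
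4. I'll inject the supernatant, splitting it between runs if it exceeds the column's recommended load volume, and collect the early peak ahead of the excess atacicept.
5. I'll adjust the peak to 20 µg/ml and apply 2.5 µl per grid. After a brief water rinse to remove phosphate, which precipitates uranyl stains, I'll stain with 2% (w/v) uranyl formate.
6. I'll make matching grids of BAFF alone and image both sets at the same magnification, expecting bare particles around 220 Å and coated ones around 340 Å.

The full batch can go ahead on the existing schedule, and I'll report the diameters from the complex purified out of its supernatant.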